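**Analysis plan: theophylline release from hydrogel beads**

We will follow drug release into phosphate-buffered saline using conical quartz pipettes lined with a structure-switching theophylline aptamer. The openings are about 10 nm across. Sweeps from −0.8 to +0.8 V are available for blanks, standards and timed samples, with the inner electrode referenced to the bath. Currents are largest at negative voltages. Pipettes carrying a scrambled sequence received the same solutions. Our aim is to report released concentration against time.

A curve calculated from the large negative currents could suggest that the beads released almost nothing, even after substantial release. Binding changes both the aptamer layer's charge density and, it is thought, its ion permeability. A contracting layer strengthens rectification while slowing ions. These effects roughly cancel on the high-current branch but together reduce the low current. Expansion reverses both, raising the low current.

**Primary measure.** We will use S = (I − I_blank)/I_blank on the low-current branch, near +0.5 V.

**Sensor acceptance.** Blank sweeps will confirm branch identity through r = log10(|I(+V)|/|I(−V)|), expected to be near −0.5 after coating. Pore radius should be close to the layer thickness, about 5 nm, because a 20 nm opening may not respond.

**Expected direction.** We will test the tethered aptamer on a quartz crystal microbalance. A frequency rise on binding suggests contraction and predicts negative S, whereas expansion predicts positive S. The drug's charge cannot settle this.

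**Calibration.** Each pipette's standards will define its working range. We will not impose an equilibrium isotherm, since saturation can occur well below the solution dissociation constant. Sample concentrations will be interpolated from S, and samples on the plateau will be diluted and remeasured.

**Modelling.** Any simulation will use a charged, ion-permeable layer. For a thickness change from h0 to h, charge density becomes ρ0·h0/h and diffusivity becomes D0·h/h0. Omitting the second change underpredicts the signal, although that scaling is an assumption and supports only qualitative comparison.

**Checks.** Across the standards, r should become more negative for contraction or less negative for expansion. The high-current branch should show little trend, and scrambled controls should not respond. No sensor will be rejected solely for a flat response at negative bias.

**Limits.** Support for this approach is narrow and does not include this aptamer, so we will compare both polarities before converting any samples.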